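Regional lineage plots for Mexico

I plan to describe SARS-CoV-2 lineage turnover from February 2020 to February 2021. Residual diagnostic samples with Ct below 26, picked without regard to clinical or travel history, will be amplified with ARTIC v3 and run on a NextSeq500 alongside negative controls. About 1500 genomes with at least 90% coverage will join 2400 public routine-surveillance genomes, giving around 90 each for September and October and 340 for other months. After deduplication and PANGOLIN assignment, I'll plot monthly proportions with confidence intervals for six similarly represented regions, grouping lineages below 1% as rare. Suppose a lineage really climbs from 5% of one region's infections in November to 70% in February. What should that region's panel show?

The main question is whether splitting the data six ways leaves enough genomes to see the rise. About 340 a month gives roughly 57 per region. In November, you would expect about 3 of those to belong to the lineage, with a 95% interval of roughly 1–15%. In February, you would expect about 40, with an interval of roughly 57–81%. Sampling noise is therefore far smaller than the 65-point change, and the thin September and October samples fall before this period.

Selecting samples with Ct below 26 could slightly favour a lineage with higher viral loads, but would not hide a change this large. The lineage is also common enough to stay out of the rare category.

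The panel should show a clear rise from a sliver of around 5% in November to a majority of around 70% in February, with well-separated confidence intervals. December and January will probably lie in between, with some scatter, while the other lineages' combined share shrinks to about 30%.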